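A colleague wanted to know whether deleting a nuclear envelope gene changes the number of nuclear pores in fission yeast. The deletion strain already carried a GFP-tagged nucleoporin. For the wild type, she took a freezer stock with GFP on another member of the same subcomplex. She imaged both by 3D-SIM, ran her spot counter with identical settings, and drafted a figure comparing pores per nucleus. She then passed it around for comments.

The figure cannot yet show an effect of the deletion, because genotype and marker changed together. Different tagged nucleoporins give reproducibly different counts, even when they share a subcomplex and are equally bright. The cause is unresolved, and identical software settings do not remove the offset. It could create an apparent effect or conceal a real one.

She should put the same nucleoporin and fluorophore in both genotypes, then image them together in several independent experiments, choosing cells at one cell cycle stage. Each count should be divided by the area of the convex hull around the spots, since bigger nuclei hold more pores. Each density should then be divided by that experiment's wild-type mean, because counts also shift between replicates. Those ratios belong in the figure.

The freezer stock is still useful. Imaging it beside the new wild type over several replicates will measure the offset, which is worth doing because the evidence on its size is limited. To confirm an effect with that marker, she should make its matching deletion strain and compare the two markers' ratios.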